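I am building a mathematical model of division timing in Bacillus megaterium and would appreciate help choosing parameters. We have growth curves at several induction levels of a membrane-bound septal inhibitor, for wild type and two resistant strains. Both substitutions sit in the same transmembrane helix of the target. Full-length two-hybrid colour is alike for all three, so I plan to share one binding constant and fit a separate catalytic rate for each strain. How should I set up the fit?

Two-hybrid colour arises when fusion proteins, often overexpressed, meet in a reporter host. It is not an affinity measurement, and it can stay unchanged after a helix substitution abolishes recruitment in native cells. How often this happens is unknown. If it happened here, fixing binding would force your model to explain missing inhibitor as faster catalysis.

Settle that before fitting.

1. Image fluorescent inhibitor with an independent ring marker in strains carrying each allele at the native locus. Divide inhibitor-positive rings by total marked rings, and verify similar levels of intact fusion.

2. Find a stable inhibitor segment sufficient for localization, if there is one. Compare it with the full-length protein by two-hybrid assay against all three targets, then confirm by native co-immunoprecipitation normalized to wild type.

3. Measure lengths without inhibitor, since hyperactive division mutants are typically short.

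If localization and segment binding fall while length stays normal, start with a shared catalytic rate and let recruitment vary. If recruitment persists or cells are short, compare activation and tolerance models.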